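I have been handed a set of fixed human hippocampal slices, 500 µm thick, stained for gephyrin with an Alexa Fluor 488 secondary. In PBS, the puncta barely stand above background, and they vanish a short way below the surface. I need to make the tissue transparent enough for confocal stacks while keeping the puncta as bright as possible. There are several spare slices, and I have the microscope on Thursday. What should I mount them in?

A stack taken hastily in standard RIMS could miss the faintest puncta. RIMS is 80-88% iohexol (Histodenz), which dims xanthene dyes such as Alexa Fluor 488 more as its concentration rises. An antifade is unlikely to help, since faster bleaching does not seem to be responsible.

I therefore need less iohexol, with other solutes supplying the refractive index. For OPTIClear, I will dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in a little water, adjust to pH 7-8 with HCl, and bring it to 10 mL. Washed slices will rock in at least three volumes for six hours at 37 °C. I will mount in that solution, image promptly and return them to PBS.

I still expect some dimming, and the benefit for sparse puncta is an extrapolation. Before Thursday, I will image spares in PBS and then in either medium at identical settings, dividing background-subtracted surface signal after by before. I will use the brightest medium that reaches my deepest plane.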